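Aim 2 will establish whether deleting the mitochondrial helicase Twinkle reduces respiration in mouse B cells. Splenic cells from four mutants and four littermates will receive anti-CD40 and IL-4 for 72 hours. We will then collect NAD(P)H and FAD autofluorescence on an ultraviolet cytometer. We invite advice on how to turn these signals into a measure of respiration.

Review: The lesion here is present throughout the cells' growth. A prolonged fault can change what a cell accumulates and which pathways it uses, so a signal need not move as it would moments after an inhibitor.

The obvious choice would be to calculate FAD/(NAD(P)H+FAD) and look for a fall as NADH backs up. But if only the littermates build up NAD(P)H during activation, the comparison inverts, and Twinkle would appear dispensable for respiration.

B cells that cannot properly replicate mitochondrial DNA can indeed retain near-resting NAD(P)H and show a raised ratio despite consuming less oxygen. Reports are mixed and the explanation is tentative, so the applicants should establish the direction themselves. I recommend resting and activated samples of both genotypes, held for 45–60 minutes in glucose-free and glucose-containing media and read at constant temperature. Report each median intensity beside the ratio. Then follow NAD(P)H to a plateau after roughly 10 µM oligomycin. Controls should rise, whereas a high ratio with little response would point to impairment, to be confirmed by oxygen consumption.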